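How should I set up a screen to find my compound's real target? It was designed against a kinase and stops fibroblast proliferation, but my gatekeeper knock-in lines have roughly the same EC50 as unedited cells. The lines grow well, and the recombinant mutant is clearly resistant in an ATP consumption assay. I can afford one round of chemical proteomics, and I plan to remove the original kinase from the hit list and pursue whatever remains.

Keep that kinase on the list, because you haven't excluded it. Gatekeeper mutants can lose about half their activity without slowing growth, apparently because cells depend more on a backup kinase. If your compound inhibits the backup too, the expected shift can disappear or flip. You might then chase a proteomics hit that matters mainly in edited cells.

ATP consumption cannot distinguish autophosphorylation from useful work, so first compare phosphorylation of a separate substrate by equal amounts of each enzyme, without inhibitor. Test your compound against related, coexpressed kinases as well.

Then repeat the curves with three additions: a selective inhibitor of the suspected backup, a second target inhibitor that your mutant resists and that misses the backup, and an unrelated drug. Calculate EC50(edited)/EC50(unedited), with intervals from independent log ratios.

If the mutant is fully active and still gives no protection, go ahead with your screen. If it is weak and, among the additions, hypersensitive only to the backup inhibitor, make a better allele first. That pattern leaves your original target unproven. Compensation has only been inferred from drug responses for one kinase, so check whether restoring activity removes the hypersensitivity.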